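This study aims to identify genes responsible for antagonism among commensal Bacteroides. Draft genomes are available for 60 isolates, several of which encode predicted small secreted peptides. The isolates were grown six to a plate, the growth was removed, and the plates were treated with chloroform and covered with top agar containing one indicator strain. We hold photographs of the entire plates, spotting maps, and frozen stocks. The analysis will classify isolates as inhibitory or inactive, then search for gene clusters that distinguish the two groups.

A gene list built from a quick count of halos could rest on wrong labels in both groups. Poorly diffusing peptides may remain on the agar surface and be swept along during pouring. A true producer then looks like a torn overlay, while an inactive isolate downstream looks inhibitory. Both mistakes weaken the association with the responsible gene, so phenotypes will be established first.

1. We will align each photograph with its map and examine the entire lawn, recording footprint clearing, attached streaks, and detached patches separately. Neither roundness nor a minimum width will be required.

2. Streaks will be traced back to nominate sources. An isolate whose footprint is overlapped by a streak or patch will be labeled unresolved. Proximity will never decide who produced a patch.

3. Every candidate and unresolved isolate will be regrown alone, one per plate, with producer-free controls. Wherever clearing has no evident source, all six isolates will be retested. This is the decisive step, because no safe distance between spots is known. Footprints and pouring points will be marked, and overlays will be poured uniformly without needless swirling.

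4. Replicates will be poured from different directions, since transport by the overlay is an inference from limited observations. Streaks that follow the flow will support it. Comparable gaps on the controls will prompt a repeat with fresh overlays.

5. Isolates will be labeled inhibitory when clearing recurs on their own plates, whatever its outline. Inhibition of an isolate's own lawn will not disqualify it.

6. The gene search will use these yes-or-no labels and omit unresolved isolates. Cleared area will not serve as a trait, because it partly reflects the pour.

7. Where genetics is feasible, we will accept a candidate gene once deleting it reduces inhibition and complementation restores it.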